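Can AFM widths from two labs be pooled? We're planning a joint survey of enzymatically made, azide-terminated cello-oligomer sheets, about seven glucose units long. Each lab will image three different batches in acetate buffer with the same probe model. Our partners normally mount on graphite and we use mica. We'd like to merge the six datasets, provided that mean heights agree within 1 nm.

Your test uses agreement in height to license pooling widths from unlike surfaces. Yet different supports can show different forms of an assembled material, possibly through rearrangement or selective binding, with little change in thickness.

The p-nitrophenyl version would pass your test while being unfit to pool. It appears as rigid sheets about 4 nm thick on mica, and as soft, poorly tracked circles about 3.5 nm high on graphite. Azide chains lack the aromatic label and may not follow it. If they do, you would mistake a mounting difference for batch variation.

For p-nitrophenyl sheets the answer is mica throughout. For yours, first have one lab image one batch on both supports, comparing outlines and tracking. On fresh mica, dry 60 µL of 4 mg/mL aqueous suspension over 1 cm² for 16 hours, rinse, and rehydrate in 50 mM sodium acetate, pH 5.0. Never-dried deposition remains untested, so share the whole recipe. If mica gives stable, isolated sheets, adopt it in both labs and pool only those measurements.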